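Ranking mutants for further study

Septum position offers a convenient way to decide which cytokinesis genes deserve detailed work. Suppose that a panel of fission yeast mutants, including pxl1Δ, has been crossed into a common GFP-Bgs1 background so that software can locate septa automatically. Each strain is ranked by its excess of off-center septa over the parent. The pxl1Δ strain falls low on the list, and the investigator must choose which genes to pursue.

The reporter here is a modified version of the enzyme that builds the primary septum. GFP-Bgs1 lessens the sliding and septation defects of pxl1Δ and reportedly aids one rng2 mutant, so a uniform background can distort a ranking. Pxl1 probably matters more than its score suggests. Rescue of the other mutants is possible but cannot be assumed. Before discarding candidates, stain tagged and untagged versions of each mutant and the parent with Calcofluor White. Rank genes by the untagged mutant's excess over the untagged parent, and read a reproducibly smaller tagged excess as suppression.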